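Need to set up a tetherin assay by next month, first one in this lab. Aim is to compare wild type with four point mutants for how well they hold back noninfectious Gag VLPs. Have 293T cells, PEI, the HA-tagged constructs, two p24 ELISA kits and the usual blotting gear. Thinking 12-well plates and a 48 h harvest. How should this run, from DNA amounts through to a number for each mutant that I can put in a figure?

Transfect wells at 70% confluence with 500 ng Rev-independent, Vpu-free Gag plasmid and 0, 10, 30 or 100 ng tetherin, topped up to 1 µg with empty vector, using 3 µg PEI. Pilot wild type first, choosing the lowest dose giving roughly tenfold inhibition. Check that your ELISA detects uncleaved Gag, since many do poorly; otherwise use Gag-Pol or quantify by blot.

Run all constructs and empty vector in duplicate on three separate days. At 48 h, clear and filter the medium (0.45 µm), save an aliquot and pellet equal volumes (23,000 g, 3 h), since free p24 can escape tethering and mask restriction. This doesn't hold everywhere, so check in the pilot: if similar fractions pellet with and without tetherin, and pellet plus supernatant matches input, medium alone will do. Lyse pellets, medium and cells in 0.5% Triton and assay, finding dilutions first to conserve kits. Blot lysates for HA, since poor expression mimics lost function.

Calculate release as pellet p24 over total p24 (medium plus cells), correcting for volumes. Plot it as a percentage of empty vector, showing each experiment.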